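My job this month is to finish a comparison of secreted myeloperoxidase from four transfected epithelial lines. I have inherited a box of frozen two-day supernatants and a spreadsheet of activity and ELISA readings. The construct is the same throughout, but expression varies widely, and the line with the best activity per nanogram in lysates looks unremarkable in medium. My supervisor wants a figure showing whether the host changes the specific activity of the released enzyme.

Most people would thaw the supernatants, repeat both assays carefully and divide again. I doubt that would help. Throughout conditioning, hydrogen peroxide from cells and light-exposed medium was destroying MPO activity while leaving protein for the ELISA to count. Each line inflicts a different loss, enough to reorder them, and nothing I do to those tubes will reverse it. I need new cultures with catalase present from the start.

First I'll find the dose. I'll titrate around 0.5 µM in every line, using complete growth medium protected from light. That concentration is tolerated but isn't a proven optimum, and rescue has been seen in only a few lines. I'll choose a single dose that puts all four on their specific activity plateau. Alongside, I'll run each line without catalase, and untransfected cells with it.

I'll supply fresh catalase medium every 24 hours and analyze the two harvests separately. On collection I'll add 50 nM catalase and 1 mM PMSF, pellet the debris and freeze the liquid at −80°C.

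The weak expressors may need concentrating. If so, I'll dilute about 7 mL twofold in pH 7.3 buffer containing catalase, bind it to 50 µL of SP-Sepharose, wash with 200 mM NaCl, elute with 1 M NaCl and dialyze.

I can't put TMB straight into these samples, because catalase would eat the substrate peroxide and serum would interfere. I'll catch the MPO on high-binding plates coated with 2 µg/mL polyclonal antibody, wash thoroughly and develop for 30–45 minutes. That reaction can ruin antigen, so the ELISA gets its own wells.

One purified MPO stock will supply both curves, about 4–250 ng/mL for activity and 0.5–30 ng/mL for antigen. I'll plot 100 × active MPO / total MPO, checking that protected samples come close to the standard. If the lines converge, the spread reflected peroxide exposure. If they stay apart at saturating catalase, the enzyme itself may differ.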